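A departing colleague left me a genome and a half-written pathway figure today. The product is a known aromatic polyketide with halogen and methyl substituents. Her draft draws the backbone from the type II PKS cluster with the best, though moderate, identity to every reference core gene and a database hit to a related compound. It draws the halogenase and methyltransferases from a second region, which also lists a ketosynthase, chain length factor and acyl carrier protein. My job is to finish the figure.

The region supplying the decorations has its own complete minimal PKS. It should be able to build a backbone, so why does the figure need the first cluster?

Only the similarity scores put it there. Those say more about descent than about the product, and a true producer can rank lower on all its core genes while its rival gets the hit to a related compound. My starting hypothesis should be that the second region makes everything.

Before redrawing, I'll run characterized halogenases and methyltransferases through tblastn against the full genome, checking that the hits are intact and grouped only there. If so, I'll draw one cluster and label it provisional. I'll bring in a partner only if a necessary enzyme is absent or an experiment forces me to.

Gene location is just a clue, and labs have had mixed success with it. I'll see which cluster is transcribed during production, then disrupt its chain length factor and complement the mutant. If the compound survives loss of the second region's PKS, I'll rethink.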